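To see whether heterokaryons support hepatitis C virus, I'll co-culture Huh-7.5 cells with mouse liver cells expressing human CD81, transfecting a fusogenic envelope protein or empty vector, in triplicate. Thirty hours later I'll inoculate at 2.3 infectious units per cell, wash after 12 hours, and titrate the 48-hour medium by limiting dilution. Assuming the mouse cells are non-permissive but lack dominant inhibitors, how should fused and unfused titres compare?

Follow the inoculum into each well. Huh-7.5 cells already have CD81 and everything else needed for entry, replication and release, so they can be infected without fusing. At 2.3 infectious units per cell, nominally about 90% receive virus. In the empty-vector wells, they will produce abundant progeny. In the fusion wells, the many Huh-7.5 cells that remain unfused, or fuse only with each other, will do the same.

Heterokaryons may add virus, but it enters the same medium, and limiting dilution cannot identify its source. To stand out, they would have to outproduce the permissive cells severalfold, which is implausible when the mouse partner merely dilutes their machinery. Leftover inoculum also contributes, but after thorough washing it should be small beside new production and similar in both arms.

Expect high, similar titres in both conditions, perhaps somewhat lower with fusion because syncytia die. You would see much the same even if heterokaryons produced nothing, so this comparison cannot answer your question. Replace Huh-7.5 with a replication-competent but CD81-deficient partner, such as Huh7-Lunet N, so that only mixed fusion combines entry and replication. Then include that partner fused alone to measure residual infection, and a replication-inhibitor control to measure carryover.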